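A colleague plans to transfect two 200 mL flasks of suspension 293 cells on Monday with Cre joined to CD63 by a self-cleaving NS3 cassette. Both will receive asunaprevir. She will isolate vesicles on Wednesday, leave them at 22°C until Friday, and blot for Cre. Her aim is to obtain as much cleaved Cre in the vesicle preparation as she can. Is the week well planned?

The Wednesday harvest is fine, but the asunaprevir should come out of both flasks. With it, Friday's blot will show fusion near 100 kDa and hardly any cleaved Cre near 38 kDa. Without it, she will get cleaved Cre together with some remaining fusion.

The wait until Friday achieves nothing. Neither kind of vesicle releases appreciably more cargo after isolation, even with three days at room temperature or 37°C. Withdrawing the drug before harvest has no established benefit, so she should not build the week around that either.

She should use serum-free medium and keep Wednesday's differential centrifugation, iodixanol flotation and PBS wash at 4°C. A small side culture with 3 µM asunaprevir will identify the fusion. Another with unanchored Cre should give a band in cells only, and a vesicle band would suggest contamination or passive loading.

For still more cleaved Cre, she can replace NS3 with the C1A/S155D DnaB mini-intein. This week, she should run both flasks drug-free and blot or freeze the vesicles at −80°C on Wednesday.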